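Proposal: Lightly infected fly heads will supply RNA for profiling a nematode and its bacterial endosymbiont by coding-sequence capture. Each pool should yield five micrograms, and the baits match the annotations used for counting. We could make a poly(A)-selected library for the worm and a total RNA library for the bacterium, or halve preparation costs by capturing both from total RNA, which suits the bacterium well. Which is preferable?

Review: One might fear losing unbaited genes, but your baits and annotations agree. The saving, though, assumes that a single cleanup serves two unlike targets equally. Selectivity depends on what is being separated from what, so it has to be shown for each.

For the nematode, capture can leave abundant multimapping rRNA, by a route still unidentified. You could spend the saving on extra sequencing and still miss faint transcripts.

Make the two libraries, since you have ample RNA. A bacterial coding fraction near 0.9 does not mean that baits can replace poly(A) selection for the worm. Assume 0.2-0.3 without selection and about 0.5 with it, and up to sixfold more sequencing for unselected light infections. Findings vary among groups, so capture your lowest-burden pool both ways first. Use a combined reference, leave multimappers in, and let the measured rRNA, target-mapped and coding fractions fix the budget.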